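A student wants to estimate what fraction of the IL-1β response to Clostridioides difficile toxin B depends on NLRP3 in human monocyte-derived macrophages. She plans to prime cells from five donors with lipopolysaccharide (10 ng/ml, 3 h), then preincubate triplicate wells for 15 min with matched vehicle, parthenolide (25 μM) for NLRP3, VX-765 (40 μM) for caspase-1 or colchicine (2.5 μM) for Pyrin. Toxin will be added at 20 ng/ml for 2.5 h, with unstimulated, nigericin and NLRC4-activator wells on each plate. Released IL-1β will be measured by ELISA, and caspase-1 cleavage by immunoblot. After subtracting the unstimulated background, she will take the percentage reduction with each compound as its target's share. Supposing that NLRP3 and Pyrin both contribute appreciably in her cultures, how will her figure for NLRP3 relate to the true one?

The percentage reduction measures NLRP3's share only if the compound leaves the Pyrin route working. Parthenolide does not meet that condition. It is a cysteine-reactive electrophile that, at this concentration, can inhibit caspase-1 directly as well as NLRP3. Both sensors use caspase-1 to process IL-1β, so parthenolide will also remove some or most of the Pyrin-dependent release. Adding it after priming limits its effect on NF-κB-driven pro-IL-1β synthesis, but does not protect caspase-1.

Its effect may therefore approach that of VX-765, and the parthenolide and colchicine shares may sum to well over 100%. Reduced caspase-1 cleavage on the blot will not identify the sensor. The NLRC4 wells, if treated with parthenolide, should expose the problem, because that response should survive selective NLRP3 inhibition. She should use MCC950 instead, confirming that it blocks the nigericin response and spares NLRC4.

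As planned, her figure will overestimate the true NLRP3 fraction, potentially by a wide margin, because it includes Pyrin-dependent IL-1β.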